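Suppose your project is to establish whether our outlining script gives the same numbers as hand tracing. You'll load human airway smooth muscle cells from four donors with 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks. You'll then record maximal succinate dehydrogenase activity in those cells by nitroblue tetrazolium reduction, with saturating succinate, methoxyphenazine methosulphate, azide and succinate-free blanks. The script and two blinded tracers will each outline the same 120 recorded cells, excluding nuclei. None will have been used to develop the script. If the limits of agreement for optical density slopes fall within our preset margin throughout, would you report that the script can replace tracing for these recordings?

We have three outlines of each cell, all applied to the same recording, so let's ask what could make their agreement misleading. MitoTracker loading or confocal illumination might alter succinate dehydrogenase activity, and some tetrazolium reduction will be nonspecific. But whatever happened to a cell is already in the pixels that both the script and the tracers receive. Those effects could matter for absolute enzyme activity, with the blanks addressing background reduction, but they can't favour one outlining method.

Next, formazan darkens the cells as the reaction proceeds, and a script might place faint edges differently from a person. It might also include some nucleus or omit thin cytoplasm, changing the mean optical density. These are real ways for it to fail, and they would appear as differences in the slopes we are comparing. Since we are supposing that the limits of agreement stay within the margin throughout, any such errors are acceptably small in both weakly and strongly reacting cells. We don't need identical outlines if the number we use is preserved.

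Could we have made the test too easy? None of these cells helped develop the script, the tracers are blinded, and the margin was fixed beforehand. Having two tracers also keeps us from merely matching one person's habits. Cells from one donor aren't fully independent, but pairing removes shared differences in activity, and we are making a claim about these recordings. For 120 roughly independent differences, each limit has a 95% uncertainty of about 0.3 standard deviations of those differences, which is reasonable precision. Four donors would be more restrictive if we were claiming performance across diseases or microscopes.

With that result, we would run little risk in substituting the script. Yes, we would report that it can replace hand tracing for these recordings, giving the bias and limits of agreement as usual.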